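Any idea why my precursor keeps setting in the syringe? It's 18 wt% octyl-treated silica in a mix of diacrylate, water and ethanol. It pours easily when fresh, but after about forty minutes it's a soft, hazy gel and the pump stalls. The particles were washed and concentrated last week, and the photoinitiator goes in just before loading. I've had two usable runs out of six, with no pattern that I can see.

My best bet is that stray light is starting to cure the diacrylate. Once the initiator is in and the syringe shuts out air, the dissolved oxygen that inhibits polymerisation gets used up, giving a quiet spell followed by gelation. Changes in daylight could explain the two good runs.

In order of likelihood, the causes and fixes are:

1. Light is triggering the initiator. Add it under amber light, wrap the syringe and tubing in foil, and shield the nozzle from the curing lamp. If you strip the inhibitor from your monomer, try it as supplied.

2. The silica is flocculating. At 18 wt%, small differences in water, salt or pH can turn a slow drift into a gel. Sonicate the stock in a cool bath, check its solids content by drying an aliquot, and try 14 to 15 wt%. If the stock itself has thickened since last week, wash a fresh portion without letting it dry.

3. The mixture is crossing its phase boundary through ethanol loss or a temperature change. Make it up by mass, keep it capped and add 2 to 3 wt% more ethanol.

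To tell them apart, split one batch between three full, capped vials: one with initiator beside the pump, one with initiator in foil, and one without initiator in foil. Add a fourth containing just the liquids, and leave them for an hour. If only the exposed vial sets, it's light. If all three silica samples set, it's flocculation, unless the particle-free vial also clouds, which points to demixing.

If you still have some gel, shake a lump in excess ethanol. Cured acrylate stays as rubbery pieces, whereas a particle gel breaks up and redisperses with sonication.

For the next run, use foil regardless, and flush the needle with ethanol as soon as you stop. If it still sets, load small portions, adding initiator to each and using it within fifteen minutes.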